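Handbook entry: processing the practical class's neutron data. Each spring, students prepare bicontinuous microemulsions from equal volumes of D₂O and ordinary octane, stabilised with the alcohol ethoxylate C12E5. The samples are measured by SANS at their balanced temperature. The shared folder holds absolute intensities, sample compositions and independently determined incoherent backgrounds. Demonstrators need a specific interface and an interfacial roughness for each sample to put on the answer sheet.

1. Fit the background-subtracted tail with the ordinary Porod expression, I = Kq⁻⁴exp(−q²t²). It can understate roughness and overstate area when surfactants carry bulky hydrogenous sugar headgroups, but C12E5 is an ethoxylate, so one blurred contrast step is adequate.

2. Confirm that q⁴exp(q²t²)I is flat beyond the peak, because this verifies the fitting range.

3. Calculate S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq and oil fraction φ = 0.5, since dividing by Q cancels calibration errors.

4. Enter S/V and roughness t as they stand, because no headgroup caveat applies.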